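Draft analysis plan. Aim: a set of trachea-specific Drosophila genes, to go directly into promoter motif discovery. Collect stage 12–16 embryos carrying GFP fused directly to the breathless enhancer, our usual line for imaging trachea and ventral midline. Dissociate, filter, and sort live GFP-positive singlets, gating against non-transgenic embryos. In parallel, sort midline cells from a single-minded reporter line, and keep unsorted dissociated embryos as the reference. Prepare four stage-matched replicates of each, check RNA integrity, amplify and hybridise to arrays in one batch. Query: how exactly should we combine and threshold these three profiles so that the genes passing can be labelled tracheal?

What could make a gene look tracheal here? Midline expression is the obvious route, and your second sort addresses it. Dissociation stress is largely shared by all three samples. Autofluorescence should mostly be excluded by the non-transgenic gate.

Could other cells carry real GFP? I think so. Many midline glia die during these stages, and macrophages engulf them. Those macrophages could pass as live green singlets. The midline sort might cancel them, but only if it captures a similar share. The enhancer fragment or its insertion site could also drive faint expression elsewhere. A sorter can collect dim cells that go unnoticed in imaging. Their genes would beat both references in every replicate, so no threshold would reliably remove them. I cannot tell whether your line does this, but such genes would bring convincing motifs of their own.

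Which true tracheal genes would vanish? Those shared with the midline would, possibly including breathless. Trachealess and Single-minded both pair with Tango and recognise essentially the same element. Losing shared genes suits your aim, but that motif may look weaker as a result.

I would make two separate comparisons on normalised log intensities, using moderated tests. Require the breathless sort to exceed both the unsorted and midline profiles at least twofold, each at a 5% false discovery rate. Keep genes enriched in both sorts, without that tracheal excess, as a separate shared set.

Can the passing genes go straight to motif discovery? I am fairly sure these three profiles alone cannot justify the label. First, stain the line for GFP with tracheal and midline markers to identify any other positive tissue. Second, check candidates by in situ expression pattern, dropping those expressed elsewhere. Search for motifs only in the confirmed set.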